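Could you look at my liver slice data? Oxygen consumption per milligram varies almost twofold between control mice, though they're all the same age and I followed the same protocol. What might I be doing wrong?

I don't have your data here, but my first suspect is slice thickness. Oxygen only penetrates a short distance, so thick slices add weight that barely respires. Plot rate per milligram against weight for slices of equal diameter. A downward slope points to thickness or weighing error. Aim for 200 to 250 µm in well-stirred, oxygenated buffer, and check that raising oxygen doesn't raise the rate.

Next is damage during preparation. Get the liver into ice-cold buffer within a couple of minutes, use a fresh blade and the same lobe, and standardise both the holding time and an hour's recovery at 37 °C. Wet weight is also noisy, so blot consistently or normalise to protein.

The mice may differ too, because feeding changes liver glycogen, water and fuel use. Dissect at the same time of day after the same short fast, say four hours.

To separate these, run three or four slices from each of two mice per day, calibrating the oxygen sensor daily. Scatter within a mouse implicates slicing or weighing, both mice shifting together implicates calibration or buffer, and tight replicates that differ between mice implicate the animal or its dissection. If the spread persists, normalise to citrate synthase, pair controls with experimental mice each day, and size your groups for that variation.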